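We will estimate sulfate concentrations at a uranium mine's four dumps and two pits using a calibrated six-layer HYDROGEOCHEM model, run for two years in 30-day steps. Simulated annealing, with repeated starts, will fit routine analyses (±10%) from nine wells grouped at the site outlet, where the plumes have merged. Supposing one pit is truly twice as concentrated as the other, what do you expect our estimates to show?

The fit can distinguish two sources only if they leave different patterns across the wells or through time. Here all nine wells sample the same merged plume, so each source will raise their readings in nearly the same proportions. The wells largely repeat one measurement, a flow-weighted sum of six contributions. Different arrival times could help, but two years of monthly steps will offer little separation if the sources are steady and the plumes have already reached the outlet.

Measurement error then becomes important. For illustration, suppose the pits contribute equally per unit concentration, with true values of 2,000 and 1,000 mg/L. Pairs of 1,500 and 1,500, or even 1,000 and 2,000, give the same mixed signal. If their normalized well patterns differ by a few percent, swapping them changes the predictions by roughly a percent or less, against errors of 10%. Averaging reduces random error, but the four dumps can absorb much of the remaining difference, and even a calibrated transport model is unlikely to be accurate at that level. Small errors can therefore produce large shifts between sources.

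Repeated annealing starts cannot supply the missing information. They may scatter among equally good solutions, or agree on a minimum determined by that particular noise and the parameter bounds.

The likely result is a good fit to the wells and a reasonably constrained combined sulfate load, but no reliable recovery of the twofold difference. The pits may appear equal, exaggerated or reversed, with their estimates trading off against each other and the dumps. Before fitting, compare the six simulated unit-source responses and invert synthetic 2:1 data with fresh 10% noise each time. Resolving the pits will probably require direct pit-water samples or wells immediately downgradient of each, before the plumes merge. Otherwise, report the combined load.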